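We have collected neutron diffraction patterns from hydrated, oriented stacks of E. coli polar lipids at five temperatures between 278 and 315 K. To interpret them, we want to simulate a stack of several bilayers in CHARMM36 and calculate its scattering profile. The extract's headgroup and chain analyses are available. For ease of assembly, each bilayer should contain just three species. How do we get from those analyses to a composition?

The scattering profile reflects bilayer thickness, which reflects how the tails pack. Two features of the extract keep that packing loose.

One is that only about 37% of its chains are saturated. Picking common lipids that all carry palmitoyl at sn-1 forces 50%, which favors gel on cooling. The other is variety in chain length and kink position. Dropping minor chains removes this, so native 18:1 Δ11 alone can give overly thick, ordered layers even at correct saturation. A kink nearer mid-chain disturbs packing more and can offset the loss. The procedure follows from these facts.

1. Sort every measured chain, however minor, into saturated, unsaturated or cyclopropanated.
2. Match those fractions and the headgroups together. A lipid at mole fraction xᵢ has nᵢ chains of a class among Nᵢ in total, so the class fraction is Σxᵢnᵢ/ΣxᵢNᵢ. Cardiolipin counts as four chains. Allow a species with no saturated tail.
3. Use non-native oleoyl, 18:1 cis-Δ9, for unsaturated chains and cy17:0 cis-9,10 for cyclopropanated ones.
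4. Begin with 72% POPE, 23% PG carrying two cy17:0 chains, and 5% cardiolipin carrying one cy17:0, two palmitoyls and one oleoyl. A hundred lipids then hold 210 chains, of which 39% are saturated, 37% unsaturated and 24% cyclopropanated. Adjust to your batch.
5. Simulate reduced and full compositions at your hydration and several temperatures, with microsecond replicates at the lowest. Compare values and slopes of area, thickness and trans dihedral fraction. Curvature at the cold end indicates ordering.

That last step is necessary because support comes from limited simulations and other laboratories report mixed outcomes. Experimental thickness may be too uncertain to choose between models. Expect up to about 0.02 nm of excess thickness in the cold, and prefer the full composition for permeability, compressibility or lipid sorting around proteins.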